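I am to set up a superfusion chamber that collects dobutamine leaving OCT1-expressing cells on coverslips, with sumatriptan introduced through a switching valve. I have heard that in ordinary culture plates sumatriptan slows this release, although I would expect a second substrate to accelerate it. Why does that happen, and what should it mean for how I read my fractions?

The likeliest reason is that sumatriptan inhibits export through OCT1. It might accumulate and obstruct the inner face, or act at an outer or allosteric site. Reduced metabolism or inhibition of a native exporter could also explain retention.

The roughly doubled retention is established in overexpressing HEK293 cells, so I should check it under flow. I will superfuse similarly loaded expressing and empty-vector coverslips, with and without sumatriptan, and assay both fractions and cells. Slowing only in expressing cells would implicate OCT1, if only for sumatriptan's entry. I will report that dependence without claiming a binding site.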